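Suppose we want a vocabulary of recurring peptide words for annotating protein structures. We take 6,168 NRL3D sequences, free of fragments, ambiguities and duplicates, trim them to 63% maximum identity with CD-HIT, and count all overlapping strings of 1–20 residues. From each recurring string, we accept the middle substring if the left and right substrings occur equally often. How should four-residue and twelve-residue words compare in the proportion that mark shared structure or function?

There are only 160,000 possible four-residue strings, while a few thousand trimmed sequences supply very roughly a million positions. An average four-residue string will therefore appear several times by chance, and those made of common amino acids will appear dozens of times. At this length, recurrence says almost nothing about biology.

Requiring equal left and right counts does not remove that background. Small counts often tie by accident, and the rule never asks whether a string is more frequent than its composition predicts. Trimming to 63% identity removes close relatives but leaves chance matches in place.

Twelve-residue strings have about 4 × 10¹⁵ possibilities. Even allowing for unequal amino acid frequencies, we would expect far less than one accidental matching pair in the whole dataset. A repeat this long usually has a cause, most often a conserved segment in homologous proteins, although purification tags and low-complexity runs also qualify.

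A much higher proportion of twelve-residue words should therefore mark shared structure or function. The four-residue list will contain some real motifs, but most entries are likely to be coincidences. Before annotating with them, run the same procedure on sequences shuffled within each protein and compare the yields at each length. Keep short words only where they are clearly enriched over that background or have independent structural support, and screen the long words for tags and simple repeats.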